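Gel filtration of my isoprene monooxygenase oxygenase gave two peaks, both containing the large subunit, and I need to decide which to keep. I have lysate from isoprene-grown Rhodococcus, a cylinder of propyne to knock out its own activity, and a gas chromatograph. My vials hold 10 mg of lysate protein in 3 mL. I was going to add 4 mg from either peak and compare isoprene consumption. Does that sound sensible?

Cut the addition to 1 mg, or one tenth of the lysate protein, and test each peak at 0.25, 0.5 and 2 mg too. Even 2.5 mg could make a good peak seem inactive, probably because spare oxygenase captures partners needed for working complexes. The evidence for these ratios is slight, so trust your titration.

First give the lysate 15 minutes at pH 7 with 1% headspace propyne, 5 mM NADH and 5 mM DTT, then replace the gas. Include buffer, inhibited lysate, mock-treated lysate, and mock-treated lysate plus 2 mg of each peak to detect inhibition.

Introduce about 200 ppmv isoprene, equilibrate at 30 °C, start with NADH and take readings every 3 minutes for 15 minutes. Compare the peaks by their rate above inhibited lysate per mg added, using only the proportional range.

Should either fail, lower its dose or supply equimolar ferredoxin and coupling protein alongside the lysate. Then check for two irons per αβγ unit and for the small γ subunit, which the earlier peak may lack.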